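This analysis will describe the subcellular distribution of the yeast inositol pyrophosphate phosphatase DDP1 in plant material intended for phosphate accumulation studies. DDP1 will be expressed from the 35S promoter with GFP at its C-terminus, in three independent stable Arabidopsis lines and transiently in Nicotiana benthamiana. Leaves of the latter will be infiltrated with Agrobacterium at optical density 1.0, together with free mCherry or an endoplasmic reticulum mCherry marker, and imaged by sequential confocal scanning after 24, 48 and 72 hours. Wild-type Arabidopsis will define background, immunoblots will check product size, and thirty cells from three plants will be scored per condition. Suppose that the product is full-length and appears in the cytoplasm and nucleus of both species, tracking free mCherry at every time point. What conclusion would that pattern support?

Let's start with size. DDP1 is about 22 kDa and GFP about 27 kDa, so our fusion is roughly 49 kDa. That is small enough to pass through nuclear pores over the hours available. A soluble protein of this size with no targeting signal should fill the cytoplasm and nucleus, much as free mCherry does, so we need no active import to explain the picture.

Could we be looking at cleaved GFP, which would give the same pattern? Free GFP would have to supply much of the fluorescence, and we would then see a substantial band near 27 kDa on an anti-GFP blot. Our product is full-length, so we can set that aside.

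Could the vacuole be pressing the cytoplasm into such a thin layer that we mistake endoplasmic reticulum for cytosol? We have markers for both, scanned sequentially. A mainly reticular protein would show a cortical network and a ring around the nucleus, whereas ours enters the nucleus and follows the soluble marker.

Finally, strong expression might saturate a binding site, or GFP might mask a C-terminal signal. Saturation would have to hide the main location at every time point and in three independent stable lines, which probably span a range of expression levels. Masking would require a targeting signal that we have little reason to expect in a small enzyme that is cytoplasmic and nuclear in yeast. A minor bound pool could escape notice without changing our description.

We can therefore conclude that DDP1-GFP is an intact, apparently soluble protein of the cytosol and nucleus in the examined cells of both species, with no detectable enrichment at the endoplasmic reticulum. The pattern is consistent with passive diffusion. It places the enzyme in the compartments where inositol pyrophosphate signalling operates, which suits the planned phosphate studies, although its activity there is a separate measurement.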